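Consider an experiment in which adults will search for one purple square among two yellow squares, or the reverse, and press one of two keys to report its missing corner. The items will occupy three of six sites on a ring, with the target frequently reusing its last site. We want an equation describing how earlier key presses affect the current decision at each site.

Each press biases later starting points. At other sites, benefit is virtually absent one trial later but appears from two onwards, so adjacent-trial comparisons wrongly imply strict specificity. We therefore sum over all lags k, allowing spread:

bias = α Σ λ^(k−1) rₖ w(dₖ).

Here α is strength, λ retention, rₖ the earlier response (±1), and dₖ the distance from its target. Complete transfer sets w = 1; specificity zeroes it elsewhere. Grading, for example w = exp(−d/σ) with fitted range σ, fits such searches considerably better. Check lags 1–8, fit all three with other priming rules matched, and select by AIC.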